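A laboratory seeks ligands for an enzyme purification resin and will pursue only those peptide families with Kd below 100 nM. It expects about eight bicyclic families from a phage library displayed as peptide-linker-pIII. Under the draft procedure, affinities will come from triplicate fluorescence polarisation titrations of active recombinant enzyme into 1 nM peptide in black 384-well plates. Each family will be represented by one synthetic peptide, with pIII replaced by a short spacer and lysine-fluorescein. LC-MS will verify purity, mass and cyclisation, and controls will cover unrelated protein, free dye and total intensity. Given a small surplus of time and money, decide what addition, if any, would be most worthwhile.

Polarisation reports how slowly the fluorescein tumbles. The laboratory wants to read that as the affinity of a peptide that will eventually sit on a resin. For that to hold, the signal must reflect binding to the enzyme, the curve must yield a sound Kd, and that Kd must belong to the peptide without its dye.

The first step looks well covered. Unrelated protein tests general stickiness, total intensity exposes quenching, and LC-MS establishes that the intended bicycle is in the well. The second also seems sound, since 1 nM peptide is far below the 100 nM cutoff. Depletion would blur only the tightest binders, which pass anyway. More replicates would add little to triplicates.

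The last step is the one I cannot find evidence for. Every measured molecule carries fluorescein, a bulky, charged aromatic group, on a short spacer. Once the peptide docks, the dye is held against the enzyme at high local concentration, where even a feeble contact could strengthen binding. Free dye would show nothing because it lacks that tether, and an unrelated protein lacks the docking site. Intensity need not change either. Selection on phage suggests that the peptides bind unaided, but says little about which side of 100 nM they fall on. A tenfold contribution, only about 1.4 kcal/mol, would pass a 500 nM peptide as a 50 nM one.

I could spend the surplus on more members of each family, but they would share the same ambiguity. Trial resins would be closer to the application, though making eight mixes affinity with coupling density and accessibility. Competition uses the existing plates and tracers and needs at most about eight more peptides.

I would add competition titrations with unlabelled versions, their lysine acetylated in place of the dye, and calculate Kd with a model that accounts for enzyme and tracer concentrations. Where the values agree, the original call stands. Where they differ, I would use the unlabelled value and advance only families that come in below 100 nM.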